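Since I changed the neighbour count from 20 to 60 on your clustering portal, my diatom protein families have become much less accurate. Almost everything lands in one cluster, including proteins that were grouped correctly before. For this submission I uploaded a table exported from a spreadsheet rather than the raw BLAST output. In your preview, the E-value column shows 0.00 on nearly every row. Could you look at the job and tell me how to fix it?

I can't open the job from here, but the likeliest cause is that the spreadsheet export rounded your E-values. At two decimal places, anything below 0.005 becomes 0.00, so weak and excellent hits look identical. Allowing 60 neighbours would then add many weak links at full strength, merging the families.

1. Open the uploaded file in a text editor. If it contains 0.00 where the BLAST output has values such as 3e-45, the export is at fault. Some true zeros are normal for very strong hits.
2. Upload the original tabular BLAST output. If you need the spreadsheet, format the column as scientific and export it again from the original workbook, since reformatting the rounded file won't restore the values.
3. Rerun with 20 neighbours, which should recover your earlier families, and then with 60. This separates the effect of the file from that of the setting.

If the uploaded file has intact values, the preview may only be rounding the display. Check that the right column is selected as the E-value and that the decimal separator is a point.

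If the raw output also collapses at 60, the extra neighbours are bridging families. Stay at 20 or try 30, and filter out hits covering less than about half of either protein, since shared domains and repeats often create those bridges. If the portal uses superparamagnetic clustering and you need more coverage, keep the families from 20 fixed and rerun at 60 with just one representative of each plus the unassigned proteins, checking the additions against known families.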